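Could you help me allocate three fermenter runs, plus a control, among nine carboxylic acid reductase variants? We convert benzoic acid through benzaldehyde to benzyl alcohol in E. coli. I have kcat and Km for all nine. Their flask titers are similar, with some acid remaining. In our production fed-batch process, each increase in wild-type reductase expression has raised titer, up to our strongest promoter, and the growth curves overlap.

Most people would start with the fastest variants, and here you should too.

That choice can backfire when a reductase makes aldehyde faster than the cell removes it. Growth suffers, aldehyde is oxidized back to acid, and a slow variant that looked ordinary in flasks may come out ahead. However, you have already raised activity under production conditions and obtained more product with unchanged growth. The downstream step is coping over that range, so there is no reason to reserve a vessel for a slow enzyme.

Drop any variant that grows badly. Rank the rest by v = kcat × S/(Km + S) across plausible intracellular benzoate concentrations, and compare kcat/Km in case those concentrations are low. Take the three that rank highest across the range.

Run them beside wild type with the same promoter and your usual feed, sampling alcohol, acid and biomass over time. Choose the one with the highest titer and normal growth, and repeat its run before adopting it.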